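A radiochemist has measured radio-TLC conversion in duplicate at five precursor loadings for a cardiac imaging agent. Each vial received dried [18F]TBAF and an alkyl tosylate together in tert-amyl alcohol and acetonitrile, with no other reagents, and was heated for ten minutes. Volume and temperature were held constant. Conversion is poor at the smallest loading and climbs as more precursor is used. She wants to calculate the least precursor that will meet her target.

Loading curves can overstate precursor needs when aryl boronates are labeled without first stirring copper with fluoride. This tosylate reacts by direct substitution without copper, so the curve can be read as usual.

Precursor vastly exceeds fluoride, making fluoride consumption approximately first order. At fixed time and volume, conversion at loading n is therefore C = Cmax × (1 − exp(−an)). Fit the plateau Cmax and constant a, then rearrange to n = −ln(1 − Ctarget/Cmax)/a, for a target below the plateau. Confirm that loading with the existing mixing procedure.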